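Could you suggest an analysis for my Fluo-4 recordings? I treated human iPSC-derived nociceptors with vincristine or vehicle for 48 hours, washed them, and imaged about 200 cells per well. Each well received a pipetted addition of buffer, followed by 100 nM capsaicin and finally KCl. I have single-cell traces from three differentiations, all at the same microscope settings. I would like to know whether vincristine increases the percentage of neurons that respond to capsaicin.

Give each well a cutoff from its own buffer response, but cap that cutoff at one fixed noise boundary. Pipetting is a mechanical stimulus, and pretreatment may make neurons respond to it. Your negative control would then contain real signals. If just a tenth of cells respond fully, the buffer mean plus three standard deviations reaches the size of a full response, so sensitized wells could appear less responsive than vehicle wells.

1. For every cell and addition, calculate ΔF as the smoothed peak over about 35 seconds minus the preceding 10-second baseline. Confirm that pipetting was identical and signals recovered between additions.
2. Before comparing groups, pool vehicle buffer responses from all differentiations. Fix a ceiling, C, above their noise and below clear capsaicin or KCl responses.
3. Using all cells in each well, calculate `cutoff = min(mean(ΔF_buffer) + 3*SD(ΔF_buffer), C)`.
4. Report the percentage whose capsaicin ΔF exceeds that cutoff.
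5. Separately report the percentage whose buffer ΔF exceeds C. This measures mechanical sensitivity.
6. Plot buffer amplitudes and uncapped cutoffs by treatment. A tail of large responses and frequent capping after vincristine suggest real buffer responses.
7. Repeat the analysis with other plausible values of C. Support for this formula comes from one culture system, so check that your conclusion holds.

Mechanical responses can also inflate the capsaicin count. Repeat the comparison among buffer-negative cells, bearing in mind that they are a selected subset, and confirm specificity with a TRPV1 antagonist. In future plates, consider a lower vincristine dose or parallel wells with a sodium-channel blocker such as carbamazepine to dampen mechanical responses.

Finally, inspect technically noisy wells, where the cap can create false positives. If noise and real responses overlap heavily, no choice of C will separate them, and this approach is unsuitable.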